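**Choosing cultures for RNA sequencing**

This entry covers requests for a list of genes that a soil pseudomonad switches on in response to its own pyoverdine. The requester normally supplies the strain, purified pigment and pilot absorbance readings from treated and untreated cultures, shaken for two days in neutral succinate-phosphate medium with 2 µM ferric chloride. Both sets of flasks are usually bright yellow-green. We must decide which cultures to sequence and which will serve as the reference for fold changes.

The usual approach is to sequence the pilot conditions, but their untreated reference is already iron-limited and making pyoverdine. Added pigment delivers iron, so synthesis genes may appear repressed even if it can induce them. Establish a quiet reference before making libraries.

1. Prepare iron-free, phosphate-buffered medium with 4 g/L succinic acid at pH 7. Use acid-washed glassware, because stray iron shifts the baseline.
2. Add pyoverdine at 0, 1, 3 and 10 µM. It goes in first to capture iron before precipitation.
3. **Add fresh ferrous sulfate to 2 µM.** Dissolve 27.8 mg FeSO₄·7H₂O per 100 mL, filter at 0.2 µm, and immediately use 2 mL per liter. This choice can reverse the apparent response. Despite oxidation in air, it can hold synthesis down for two days with no chelator.
4. Keep a parallel ferric chloride series to show the salt's contribution. Inoculate lightly and shake for two days at room temperature.
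5. Read supernatants at 400 nm in a 1 cm cuvette. Divide by 0.019 and subtract the dose, so that only newly made pyoverdine, in µM, is counted.
6. Require growth with almost no pigment in the untreated ferrous flasks. The recipe rests on one strain and medium, so if it fails, find the lowest iron concentration that represses.
7. Confirm that 1 µM iron alone represses. That much remains after one-to-one binding by 1 µM pyoverdine, so induction at this dose then argues against sequestration.
8. Sequence the lowest inducing dose against the untreated ferrous reference. Choose the harvest time by following a synthesis transcript, because accumulated pigment does not show when genes were active.
9. If possible, include a foreign pyoverdine that supports growth of a mutant lacking the strain's own pyoverdine receptor. This helps identify genes that respond merely to iron delivery.

Report the genes as pyoverdine-responsive, since this design does not prove receptor signaling.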